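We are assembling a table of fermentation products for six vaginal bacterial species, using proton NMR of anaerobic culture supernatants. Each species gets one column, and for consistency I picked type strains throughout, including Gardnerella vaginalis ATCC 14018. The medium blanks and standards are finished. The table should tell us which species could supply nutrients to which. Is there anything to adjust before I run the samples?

Picking type strains is customary, but it can turn one isolate's defect into a claim about a species. Your Gardnerella column would lack formate, which another vaginal anaerobe can consume. ATCC 14018 secretes none detectably, probably because a premature stop interrupts its pyruvate formate-lyase gene. Substitute UPII 315-A, which produces formate like other Gardnerella. For all six representatives, inspect the genes behind each target acid for stops, frameshifts and truncations, then verify secretion against your blanks in triplicate 48-hour cultures. Favor a type strain only after it passes both checks.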